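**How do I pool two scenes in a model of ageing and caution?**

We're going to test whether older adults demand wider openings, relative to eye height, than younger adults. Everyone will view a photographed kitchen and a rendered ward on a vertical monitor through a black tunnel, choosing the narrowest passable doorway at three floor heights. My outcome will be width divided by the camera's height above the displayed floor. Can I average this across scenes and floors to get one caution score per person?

**Best answer**

Sort out the denominator before you average. The camera's height above the floor stands in for experienced eye height only if people see their eye level at the vanishing point. With your sort of display, the two heights can differ by something like a fifth or a quarter, in opposite directions for different scenes. Perceived eye level also goes up as the floor goes up. Your score could thus mix caution with differences in where people locate their eyes in the picture, and one correction factor would not repair it.

Get a measured value for every participant in all six conditions:

1. Run an eye-level block after the doorway choices, with the same posture and viewing geometry and the doorway held at 90 cm.
2. Have participants place a thin horizontal line where their eye level seems to be. Take eight settings per condition, four from the top and four from the bottom. Randomize the scenes and add a blank screen to pick up bias that has nothing to do with them.
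3. Average the settings and find their height h on the screen above that condition's doorway base. Subjective eye height is H = hD/d, with D the simulated doorway distance and d the screen distance. Keep the offset from the vanishing point in its own column.
4. Make two outcomes, width divided by H and width divided by your geometric height, using lengths throughout.
5. Estimate scene and floor effects on each outcome within participants, with confidence intervals.

Whether people really scale width to H is still open, and your data favour it only if that ratio varies clearly less. If both shift, look into other size cues, such as furniture that stays the same size.

Then run the age comparison on both outcomes and report both, keeping scene and floor in the model wherever the ratio depends on them.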